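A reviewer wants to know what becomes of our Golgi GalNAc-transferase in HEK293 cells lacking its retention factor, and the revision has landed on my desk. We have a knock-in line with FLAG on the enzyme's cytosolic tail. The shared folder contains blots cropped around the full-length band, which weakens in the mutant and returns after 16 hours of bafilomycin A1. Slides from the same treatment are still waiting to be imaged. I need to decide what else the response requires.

Those slides cannot carry the answer alone. With such a long treatment, the rescued enzyme may be sitting in the Golgi even if lysosomes normally consume it. Blocked export is the likely explanation, though it rests on localization evidence. The returning band fits either failed delivery or failed digestion.

First I'll repeat the untreated blot, expose it longer and inspect the low-molecular-weight region. FLAG-bearing remnants could reveal breakdown that microscopy overlooks.

Then I need four lysosome preparations, none involving bafilomycin: wild type and mutant, each with and without a final 24 hours of E64d, leupeptin and pepstatin A. A 24-hour magnetite-dextran pulse and an equally long chase will let me pull lysosomes magnetically from detergent-free postnuclear supernatants. I'll verify that Golgi and endoplasmic reticulum markers are low, then scale every FLAG species to a lysosomal membrane marker.

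I mustn't dismiss a weak untreated mutant lane, because the enzyme may be digested as it arrives. If inhibitors lift it above similarly treated wild type, ideally with matching staining, I can argue for delivery. If neither set shows anything, I'll call the destination undetermined.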